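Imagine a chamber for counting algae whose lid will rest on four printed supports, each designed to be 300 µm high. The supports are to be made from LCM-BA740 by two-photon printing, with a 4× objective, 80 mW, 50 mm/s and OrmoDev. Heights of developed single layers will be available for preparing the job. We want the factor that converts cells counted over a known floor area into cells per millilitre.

Most people would stack layers one single-layer height apart and put the drawn depth into the counting formula. Follow what that assumes.

A count n over area A and depth H gives concentration C = n/(AH). Using the drawn depth D therefore reports the true concentration multiplied by H/D. Supports that reach half their height halve every answer.

H approaches D only if the stacked layers survive development together. A lone layer on glass contains no joint between layers, so its height cannot establish that. Under these conditions it is about five times the spacing that works. Supports built on it come out low, crooked or missing, and a stronger beam does not repair them.

The step must therefore be the widest that gives whole, developed stacks with H/D near 1. Here, use 30 µm, so 300/30 = 10 layers. Further tightening is unnecessary and, like added power, can push H above D.

Print those ten layers, develop them and measure H from the side. With A in mm² and H in mm, multiply each count by 1000/(AH) to get cells per millilitre.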